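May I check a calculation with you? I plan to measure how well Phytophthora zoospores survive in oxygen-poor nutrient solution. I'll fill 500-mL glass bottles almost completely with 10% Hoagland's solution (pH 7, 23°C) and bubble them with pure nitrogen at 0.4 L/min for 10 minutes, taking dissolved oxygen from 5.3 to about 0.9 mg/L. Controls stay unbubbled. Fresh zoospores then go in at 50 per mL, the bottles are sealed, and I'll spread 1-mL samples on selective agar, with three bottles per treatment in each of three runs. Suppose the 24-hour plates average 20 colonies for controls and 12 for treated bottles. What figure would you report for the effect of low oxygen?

A zoospore entering a treated bottle arrives after the bubbling has stopped, so it meets no bubbles or associated shear that might make it encyst. It experiences the same transfer and nutrients as a control spore, but with about one-sixth of the oxygen. At 50 spores per mL, respiration barely changes that supply, and a nearly full bottle left sealed until the 24-hour sample admits little more, provided the air gap is very small.

The spore also meets extra dissolved nitrogen, which could in principle be a second treatment. However, water in contact with air already holds roughly 14 mg/L, and saturation with pure nitrogen raises this only to roughly 18 mg/L. The molecule is inert to Phytophthora, does not become ammonium or nitrite in the bottle, and has narcotic effects only at much higher pressures. That small increase cannot plausibly account for the loss of eight colonies in twenty. Bubbling also removes some carbon dioxide, which could nudge the pH upward, but a modest shift from pH 7 is unlikely to cause a loss this large.

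Over the following hours, many spores in both groups will stop swimming and encyst, and some will settle or stick to the glass. Once plated, survivors regain oxygen, and either a swimmer or a viable cyst can form a colony. With consistent mixing before sampling, the count therefore measures recoverable survivors, which suits the question.

The figure to report is a 40% reduction in colony-forming survival at 24 hours relative to controls, calculated as (20 − 12)/20, for an initial oxygen concentration of 0.9 versus 5.3 mg/L. Equivalently, relative survival is 60%. Recovery of the nominal inoculum is 24% versus 40%, a difference of 16 percentage points. Attributing the reduction to low oxygen is reasonable.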